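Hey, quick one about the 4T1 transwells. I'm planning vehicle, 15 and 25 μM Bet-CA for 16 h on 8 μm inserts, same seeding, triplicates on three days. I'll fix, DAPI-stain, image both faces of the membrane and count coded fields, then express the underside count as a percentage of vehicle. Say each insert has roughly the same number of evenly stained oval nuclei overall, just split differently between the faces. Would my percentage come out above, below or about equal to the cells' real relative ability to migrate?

Your underside count responds to how many cells were available to cross and what fraction of them did, so the main thing that could imitate slower migration is having fewer healthy cells. If Bet-CA killed or detached them, or held back division while the vehicle cells multiplied, your percentage would understate their ability to move.

But think about what you'd see if that were the whole story. Halving the underside count through cell loss would roughly halve the total across both faces, or leave many condensed and fragmented nuclei among the cells still attached. You have matching totals and evenly stained oval nuclei, so neither death nor a growth difference is large enough to matter. Early injury can precede nuclear changes, but there is no sign of it here, and a living cell that moves poorly is still showing reduced migration, whatever the mechanism.

Cells could also cross and then drop into the lower well, hiding some migration. That is unlikely to be substantial with adherent 4T1 cells over 16 hours, and a drug-specific loss would again show up as a lower total.

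So your percentage should be about equal to the cells' real relative ability to migrate in this assay. With the same total on each insert, the ratio of underside counts is also the ratio of the fractions that crossed. Report it as planned, with the two-face totals alongside to show that cell loss doesn't explain the difference.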